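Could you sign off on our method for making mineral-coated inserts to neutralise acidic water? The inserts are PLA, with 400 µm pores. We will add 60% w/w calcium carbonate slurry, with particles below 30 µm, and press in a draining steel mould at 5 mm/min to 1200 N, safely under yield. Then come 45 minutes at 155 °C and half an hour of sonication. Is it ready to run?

One step gives a dense paste two ways to respond to pressure: it can move into the part, or it can shed its liquid. An unhurried push allows more shedding, and the paste may become too stiff to move. In your mould, each 5 mm of travel gives water a full minute to drain. This probably explains why that rate coats these scaffolds poorly. Your inserts would carry little carbonate, and you might blame their weak neutralising capacity on the design.

Change the plunger speed before you run. It controls how much slurry enters, even though the pores dwarf the particles, and reaching 1200 N is no proof of filling. Set 100–200 mm/min and hold that rate all the way to the target force. Check overshoot on a spare, correcting it with a lower stop trigger, and section the first finished insert to confirm that its interior is coated.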